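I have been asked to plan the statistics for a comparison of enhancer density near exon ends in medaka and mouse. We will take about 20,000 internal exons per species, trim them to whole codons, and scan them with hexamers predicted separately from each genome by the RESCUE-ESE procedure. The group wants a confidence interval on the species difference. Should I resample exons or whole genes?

Before choosing, I notice that my measuring device changes whenever my subject does. If one device has a bias of its own, the bias is added to the difference, and resampling reproduces it faithfully every time.

My devices are the two predicted lists, and a species' own list can be the wrong one. Most zebrafish RESCUE-ESE hexamers are rich in C and poor in A, and favour amino acids that are scarce near that fish's exon ends, even though its boundary trends are much like a mammal's. That probably hides real enrichment. For medaka I have only a suspicion, but a similar list could give me a narrow interval around a false deficit.

So I will resample genes, but only after two checks. I'll split the lists into shared and species-specific motifs and compare their composition with coding sequence and verified enhancers. Then I'll fit each amino acid's frequency against distance from the boundary, using no motifs. Those well represented in a sound list should tend to have negative slopes. If medaka's slopes match the mouse's but its list is oddly composed and points the other way, I'll use one common set that passes in both.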